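A reagent that recognises one version of a molecule may report other versions as absent. In fruit flies, a standard antibody marks germ cells by binding the Vasa protein of Drosophila melanogaster, but it misses that of D. simulans. Early germ cells in hybrids can make only the latter detectably, so occupied tissue looks empty while melanogaster controls stain brightly. A control vouches only for the form that it contains.

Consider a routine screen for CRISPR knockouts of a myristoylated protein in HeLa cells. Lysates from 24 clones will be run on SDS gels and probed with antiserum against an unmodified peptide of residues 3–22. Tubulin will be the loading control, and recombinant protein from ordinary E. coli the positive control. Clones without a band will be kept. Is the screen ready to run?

Control and samples again contain different forms, so success with one cannot give meaning to a blank from the other. The bacterial protein lacks myristate and corresponds to melanogaster Vasa. If the serum misses the cellular form, unedited clones will pass as knockouts.

Unlike the two Vasas, these forms share a sequence, so an alignment gives no warning. Nevertheless, an N-terminal peptide antiserum can be almost blind to denatured myristoylated protein, even when the modified glycine lies outside the immunogen. How commonly is unknown, as the evidence concerns one serum.

Before screening, prepare the protein with and without N-myristoyltransferase and confirm the 210 Da increase by intact mass. Blot matched dilutions, using a total-protein stain as reference, alongside parental HeLa lysate. If the modified standard reacts weakly, screen with an antibody against a distant epitope that gives a clear parental band.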